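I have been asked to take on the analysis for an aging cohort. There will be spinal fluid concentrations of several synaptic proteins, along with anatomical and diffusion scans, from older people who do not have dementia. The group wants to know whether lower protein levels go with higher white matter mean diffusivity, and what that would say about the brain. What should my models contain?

These proteins are measured in fluid that also fills the ventricles, and diffusivity comes from voxels that can include that fluid. Enlarged ventricles might distort both, or real degeneration might drive everything; that is unsettled. What is known is that for VGF, NPTX2 and GluA4, most associations weaken and lose significance with ventricular adjustment, which anisotropy cutoffs and standard covariates won't show me. I'll regress ventricular on intracranial volume, keep the standardized residual, and report each protein coefficient and interval with and without it, using identical participants.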